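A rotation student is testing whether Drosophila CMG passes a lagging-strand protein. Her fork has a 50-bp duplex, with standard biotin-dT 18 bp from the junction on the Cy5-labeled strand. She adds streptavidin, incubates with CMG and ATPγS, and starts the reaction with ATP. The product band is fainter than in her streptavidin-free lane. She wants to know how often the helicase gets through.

**1. Why can't she calculate bypass efficiency from these lanes?**

The forks may have carried different amounts of helicase. A protein bound in advance to such a short substrate can reduce unwinding about twofold even when bypass is efficient. Steric hindrance of loading is the likely, though unproven, explanation.

**2. What should she change first?**

She should load before blocking. She incubates 5 nM free fork with 50 nM CMG and 0.1 mM ATPγS (two hours, 37°C), saturates it with the blocking protein, and then adds 2.5 mM ATP with excess biotin (10 minutes, 30°C). Her old sequence and an unblocked fork run alongside. Recovery to the unblocked level with the new sequence identifies a loading defect.

**3. How can she know that the obstacle stayed attached?**

She should choose traptavidin or a PEG4 linker, because streptavidin falls off standard biotin-dT in paired DNA despite being stable on unpaired DNA. She then challenges the bound duplex with biotin under assay conditions, omitting CMG. In the full reaction, bypass should release a Cy5 strand that remains shifted.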